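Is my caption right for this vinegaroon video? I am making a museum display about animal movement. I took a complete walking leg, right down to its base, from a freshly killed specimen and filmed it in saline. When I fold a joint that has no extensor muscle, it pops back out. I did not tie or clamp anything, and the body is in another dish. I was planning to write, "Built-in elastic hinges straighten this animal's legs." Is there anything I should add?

That caption could credit the hinge for work done by fluid. Taking off the leg removes pressure supplied by the body, but the leg may still be full of hemolymph. If the passage through its base, the coxa, is narrow, it can hold that fluid without a clamp or clot. Your fold then raises the pressure, which pushes the joint open when you let go.

You can check with fine scissors and your camera. Work in buffered saline with fresh, relaxed material. Ethyl acetate vapor leaves the muscles limp, while ethanol fixation shortens them. Look at the size of the coxal opening, and use about the same bend throughout.

First, film a leg that is still attached, with and without gently pressing the body to raise its pressure. Next, detach it with the coxa intact and film several numbered releases. A gradual loss of speed may reveal a leak.

Now make the two cuts that decide your caption. Take off the coxa and film again. If a flick becomes a creep lasting seconds, suspect pressure within the leg. Then cut through the middle of the segment on each side of your joint, leave both ends open, and retest. A joint that still pops out is probably elastic. In that case, finish by cutting its ventral membrane without harming the dorsal hinge. If extension disappears, the membrane is the likely spring.

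If the leg slows and the isolated joint stays folded, write, "Bending this leg squeezes the fluid inside, which probably pushes it straight again." With only your present clip, say that it straightens without pressure from the body, probably through fluid held in the leg.

Keep the word "probably." The idea comes from a few rough observations of millipedes and centipedes, and scissors can damage a real spring. Confirmation takes torque measurements over a range of angles at controlled pressures. Living animals may also use body pressure or push their feet against the ground.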